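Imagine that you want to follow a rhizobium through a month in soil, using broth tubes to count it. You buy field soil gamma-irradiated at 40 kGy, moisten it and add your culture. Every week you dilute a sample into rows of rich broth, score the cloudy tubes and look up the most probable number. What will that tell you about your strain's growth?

A tube turns cloudy when it receives anything able to grow in that broth. Even heavily irradiated soil may contain living bacteria, so your estimate could include cells you never added. To find out, incubate moistened, uninoculated soil alongside, and test it in the same broth at the start, halfway and at the finish. Watch those tubes for at least a week. If any cloud, try autoclaving the soil in its final vessels shortly before use, and test again. Assign the estimate to your rhizobium once the control tubes stay clear throughout.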